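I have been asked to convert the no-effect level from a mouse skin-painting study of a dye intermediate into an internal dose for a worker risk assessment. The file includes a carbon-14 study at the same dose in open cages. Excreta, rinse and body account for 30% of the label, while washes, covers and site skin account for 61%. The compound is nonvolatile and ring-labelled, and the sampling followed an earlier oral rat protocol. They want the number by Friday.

My first impulse is to multiply by 0.30, since 91% recovery passes. But most of that recovery never entered the body. The missing 9% is nearly a third as large as the measured absorption, and nobody collected breath. Any label exhaled as CO₂ belongs in my multiplier.

Can I dismiss it? Low volatility says nothing about metabolites, and mice can release ring carbon that rats hardly exhale. Even oral mouse results could understate the dermal loss. Evidence on the size is too sparse for a correction factor, and I cannot call the whole gap CO₂ either.

So I will report the internal no-effect dose as at least 0.30 times the applied level, flag that it may be substantially higher, and list site skin separately. Worker margins calculated from it may be too small.

For a firm value, I will request a full-length repeat at this dose in sealed flow-through chambers, with paired isopropanol traps followed by paired 1 N NaOH traps, all iced. Adding exhaled label to excreta, rinse and body will give the multiplier I need.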